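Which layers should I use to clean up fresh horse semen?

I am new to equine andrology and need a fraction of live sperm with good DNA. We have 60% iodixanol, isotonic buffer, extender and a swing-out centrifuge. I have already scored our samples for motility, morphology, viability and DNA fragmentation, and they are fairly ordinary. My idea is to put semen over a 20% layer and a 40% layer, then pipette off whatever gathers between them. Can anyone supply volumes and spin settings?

**Best answer**

You would get a handsome band and wrongly take it for selected sperm. Hardly any stallion sperm pass through 40% iodixanol, including the dead and fragmented ones. Expect that band to have nearly the original level of DNA damage, and possibly worse viability. Mixing the semen into the bottom layer should be no better, since both kinds would rise together.

What you are missing is a layer at 30%, or 1.163 g/ml. Most good sperm rise out of it, while damaged sperm tend to sink. The 40% is just a cushion to catch them.

1. Make the cushion from two parts stock and one part buffer. Make the 20% from one part stock and two parts buffer.
2. Add an equal volume of warm extender to gel-free semen. Combine the result with its own volume of stock, which puts the cells in 30%.
3. Working upward in a 15 ml tube, lay down 2 ml each of cushion, semen mixture and 20%.
4. Run it for 20 minutes at 1,000 × g, at room temperature.
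5. Take off the surface material. Those sperm have little fragmentation but are mostly misshapen.
6. **Keep the band where 20% meets 30%**, and stay clear of the one beneath it.

You will lose nearly half the sperm from an ordinary sample, and far more from a badly fragmented one. If you need very few, a 25% top layer gives better progressive motility but returns only about a third.

This rests on a small number of horses in one lab, and frozen semen, whole ejaculates and pregnancy rates are untested. Do a practice run, applying your four assays to the starting semen and all three bands. The bottom band should hold the most damage. For yield, multiply each band's volume by its concentration and divide by the number of sperm loaded.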